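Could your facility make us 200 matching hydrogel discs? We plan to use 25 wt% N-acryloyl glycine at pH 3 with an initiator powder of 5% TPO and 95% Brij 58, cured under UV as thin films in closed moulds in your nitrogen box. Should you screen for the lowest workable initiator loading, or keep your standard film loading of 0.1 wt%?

Oxygen inhibition is the usual concern, but curing under nitrogen takes care of it. I did pause over adopting a generous dose without trying less, because surplus reagent can start a competing process. Too much of a short diamine crosslinker, for instance, makes some polymers soften at lower temperatures, probably by forming rings instead of bridges.

With this powder, 0.1 wt% can ruin the uniformity of gels made from flowing droplets, probably because its surfactant turns regular dripping into a jet. That requires a liquid stream whose breakup sets the particle size. Your discs take their dimensions from the moulds, so a lower loading wouldn't make them match any better.

We'll keep the standard film recipe, with 1 mg of powder per gram of solution, and fill and cure the moulds as usual.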